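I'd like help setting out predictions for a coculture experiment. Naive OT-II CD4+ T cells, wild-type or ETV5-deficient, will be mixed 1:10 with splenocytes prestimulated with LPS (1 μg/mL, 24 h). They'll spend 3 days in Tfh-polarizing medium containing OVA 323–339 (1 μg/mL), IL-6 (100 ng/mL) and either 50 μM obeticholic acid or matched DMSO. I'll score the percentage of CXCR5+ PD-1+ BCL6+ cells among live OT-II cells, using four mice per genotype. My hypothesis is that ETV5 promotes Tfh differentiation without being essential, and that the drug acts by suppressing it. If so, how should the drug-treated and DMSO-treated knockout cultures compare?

Let's draw the chain: obeticholic acid suppresses ETV5, and ETV5 boosts Tfh differentiation. In wild-type cells, the drug removes that boost and the Tfh percentage falls. In knockout cells, the boost is already gone. Because ETV5 isn't essential, we should still have a Tfh population there, leaving room to see any further fall.

Now, could 50 μM obeticholic acid for three days kill the T cells or stall their division? It is a substantial dose of a bile acid derivative, and Tfh marker acquisition accompanies activation and division, so this could lower the percentage in both genotypes. However, we are scoring among live OT-II cells, so moderate, indiscriminate death would barely move the result. We would need selective loss of Tfh cells or a marked division block. The dose is well below the range where bile acids act as bulk detergents, serum protein in the medium should lower the free concentration, and the cells receive strong antigenic stimulation. Nothing here makes severe suppression the likely outcome. Live counts and a division dye would reveal it.

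We might also ask whether the drug acts through the splenocytes, which still have ETV5. To change our prediction, that would have to appreciably weaken their support for Tfh differentiation. But they have already had 24 hours of LPS, and we supply abundant peptide and IL-6, which should cushion modest changes in antigen processing or cytokine output.

So, under your hypothesis, we expect drug-treated and DMSO-treated knockout cultures to show about the same Tfh percentage, reduced but above background. Wild-type DMSO cultures should be highest, with the drug bringing them down toward the knockout level. The key comparison is a clear drug effect in wild type that largely disappears in the knockout. A substantial further fall in healthy, dividing knockout cells would indicate an action beyond T-cell ETV5.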